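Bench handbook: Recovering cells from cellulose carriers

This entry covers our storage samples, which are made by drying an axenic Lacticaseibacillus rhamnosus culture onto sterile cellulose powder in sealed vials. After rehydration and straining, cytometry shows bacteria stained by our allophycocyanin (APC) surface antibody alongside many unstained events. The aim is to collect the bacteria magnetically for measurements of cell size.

A hasty report would mistake the unstained events for other bacteria. In mixed communities, foreign cells can indeed adhere to the target, warranting trypsin digestion ahead of the column. These vials hold one organism on a sterile carrier, so dark events should be cellulose or poorly stained target. Follow the standard procedure.

1. Stain for 15 minutes at room temperature, then wash at 13,000 × g for 5 minutes, because free antibody would occupy the beads.
2. Suspend in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum to limit nonspecific binding.
3. Incubate with 10 µL anti-APC particles for 15 minutes at 4 °C to make the cells magnetic.
4. Wash, resuspend in separation buffer and load a conditioned column in its magnet. Retain the flow-through so that losses can be traced.
5. Wash three times to clear loose cellulose.
6. Withdraw the magnet to release the cells, and elute in 500 µL buffer.
7. Inspect by microscopy, since leftover fibres would distort size measurements.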